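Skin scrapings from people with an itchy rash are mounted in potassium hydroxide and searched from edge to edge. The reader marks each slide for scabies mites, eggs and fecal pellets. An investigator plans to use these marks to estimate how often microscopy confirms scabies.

**1. What could a complete search leave uncounted?**

It could omit mites cut during scraping and shells broken by hatching, which pass for debris.

**2. How should the form change?**

Define and separately score mite fragments (mouthpart pieces, body pieces, lone legs) and eggshell fragments (joined or single halves, slivers, scraps). Calculate positive slides divided by slides examined, with and without these categories.

**3. How much could this matter?**

Up to about a third of positives could be at stake, fewer if pellets accompany the fragments. Evidence is limited, so compare your own two proportions.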